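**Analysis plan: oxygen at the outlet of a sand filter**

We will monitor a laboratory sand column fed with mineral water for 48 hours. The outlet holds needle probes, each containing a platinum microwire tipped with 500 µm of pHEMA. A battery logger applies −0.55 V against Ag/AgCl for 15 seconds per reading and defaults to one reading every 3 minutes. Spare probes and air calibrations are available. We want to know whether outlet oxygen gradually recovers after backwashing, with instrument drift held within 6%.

The schedule will be set by the total number of pulses each probe receives. Although a few minutes may replenish oxygen at the tip, frequent pulsing under thick pHEMA can increase current magnitude by tens of percent a day. The default setting would deliver 960 pulses and could create the very recovery we are looking for.

1. **Set a provisional interval.** The minimum is kT/E, where k is percentage gain per pulse, T is duration and E is tolerable percentage drift. Taking k = 0.1 gives 0.1 × 2,880 / 6 = 48 minutes. This k has thin support and belongs to a different probe design, so we will measure our own.

2. **Test the schedule.** At least three probes will run every 48 minutes, and at least three others hourly, for the full 48 hours in air-saturated, protein-free buffer at constant temperature. Protein is excluded because fouling lowers the signal and could conceal a gain.

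3. **Estimate drift.** We will average the final 5 seconds of each pulse and regress its magnitude against time in minutes. For each probe, k = 100 × slope × interval / initial magnitude. Agreement between groups will be consistent with budgeting by pulse count, though it will not validate much shorter intervals.

4. **Fix the interval.** We will recalculate kT/E and lengthen the interval if drift or spread between probes is excessive. We will not substitute a shared correction, because heavily pulsed probes diverge.

5. **Check time resolution.** We will measure the response to an oxygen step. If it takes tens of minutes, as expected, faster logging would add little.

6. **Bracket the experiment.** Air-saturated readings will be taken before and after the column run. A gain will suggest pulsing drift and a loss will suggest fouling, although the two can cancel. Recovery will be reported only if it clearly exceeds the drift seen in these checks and in buffer.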